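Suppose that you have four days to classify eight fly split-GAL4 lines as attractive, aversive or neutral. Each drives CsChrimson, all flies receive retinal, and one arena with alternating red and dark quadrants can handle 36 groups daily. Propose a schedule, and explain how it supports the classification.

Model answer. Lit versus dark switches a whole package, and any part of a package can produce the effect credited to one component. In malaria parasites, a DNA-binding protein used to carry candidate gene activators can somehow turn on a reporter alone, making idle passengers look active.

Here the neurons could be credited with a response to illumination. An attraction would invent approach and conceal aversion, so the schedule must measure it.

Empty split-GAL4 controls can prefer red light even when empty conventional GAL4 controls don't, though evidence is limited and the cause unknown. Run nine genotypes, four groups each daily, in shuffled order. The ninth carries both empty hemidrivers and the same effector, with matched rearing and retinal. Check its stability across days, and classify lines by their difference from it, correcting for eight comparisons. Against an attracted control, zero can mean avoidance.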